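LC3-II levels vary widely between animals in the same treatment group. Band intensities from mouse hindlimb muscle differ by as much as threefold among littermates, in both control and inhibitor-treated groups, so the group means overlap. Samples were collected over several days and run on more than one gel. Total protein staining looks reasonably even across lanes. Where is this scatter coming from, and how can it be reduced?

My best bet is differences in feeding state and collection time, with gel-to-gel variation on top. Muscle LC3-II responds to food within hours, and even total protein staining won't reveal either that or uneven antibody detection.

To separate the causes, rerun your highest and lowest samples in duplicate on one gel. If they converge, the blotting is responsible. If they stay apart, make fresh lysates from the remaining tissue. Convergence then points to extraction, while a persistent gap points to the animals or dissection. Also plot your existing values by gel, collection day, time, sex and cage.

For the animals, collect within the same two-hour window, after a consistent four to six hours without food, and include every group each day. Stagger inhibitor injections so that each mouse has the same interval before harvest. Take the same whole muscle and freeze it within a minute or two, since LC3 levels differ between oxidative and glycolytic regions.

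For the blots, balance the groups across gels and normalize each lane to total protein, then to a pooled reference lysate run on every gel. Use 0.2 µm PVDF, as LC3 is easily lost in transfer, and check with a dilution series that the signal is linear. Avoid the LC3-II to LC3-I ratio, which adds noise.

For extraction, pulverize the whole muscle frozen and use a fixed ratio of buffer to tissue, with protease inhibitors and enough detergent to recover membrane-bound LC3-II, such as 1 to 2% SDS. Store single-use aliquots at -80 °C.

Some scatter will remain, and up to about twofold is not unusual. Analyze log-transformed values with day and gel as blocking factors, which may rescue your current data, and use that variance to size the next experiment, probably at eight to ten mice per group. If the inhibitor still shows no clear effect, check its dose and delivery, with p62 as a second readout. If it's colchicine, 0.4 mg/kg/day usually raises LC3-II in fed mice, but not in every lab, so confirm that in your wild types. Failing that, seek approval to pilot fasting during treatment, which measures induced flux. Don't raise the dose, as 0.6 mg/kg can be lethal.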